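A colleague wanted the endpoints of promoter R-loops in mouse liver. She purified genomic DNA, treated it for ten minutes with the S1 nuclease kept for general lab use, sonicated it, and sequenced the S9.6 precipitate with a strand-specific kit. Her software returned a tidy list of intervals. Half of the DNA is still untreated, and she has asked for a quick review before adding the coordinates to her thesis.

Repeat the digestion on the untreated DNA with mung bean nuclease, using 5 U per 100 µl overnight at 37 °C. This enzyme clears the displaced strand and severs the junction with duplex DNA, yet the hybrids remain recoverable.

The two nucleases are not interchangeable. S1 can put an endpoint in the wrong place even within ten minutes, and it tends to weaken enrichment and distort the stranded profile. Damage to the hybrid is a possible cause, but it is unproven. There is no established offset she could subtract to repair her list.

After the new digest, she should purify by phenol-chloroform, shear to roughly 250 bp, immunoprecipitate and build a single-stranded DNA library. Positions where many reads begin are the candidate endpoints. RNase H pretreatment should abolish the peaks, and a restriction-cut aliquot should agree on locus and strand.

Support for near-base accuracy is thin. She can test it by digesting 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capturing and sequencing it. Reads should start at its known junction.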